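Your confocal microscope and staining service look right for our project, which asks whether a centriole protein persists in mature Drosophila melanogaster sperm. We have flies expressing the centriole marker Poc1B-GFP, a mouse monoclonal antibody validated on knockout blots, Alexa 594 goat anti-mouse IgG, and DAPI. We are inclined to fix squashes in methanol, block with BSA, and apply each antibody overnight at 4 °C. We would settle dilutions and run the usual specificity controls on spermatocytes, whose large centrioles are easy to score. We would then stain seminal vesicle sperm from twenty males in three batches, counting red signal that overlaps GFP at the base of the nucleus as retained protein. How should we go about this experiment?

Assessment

Methanol fixes by precipitating proteins and removing lipids, so some soluble material will wash away, but proteins anchored in centrioles usually remain. It can weaken GFP, although a concentrated centriole marker generally stays visible and any failure would be obvious. Bleed-through is also a minor concern, because GFP and Alexa 594 are well separated and can be scanned sequentially.

The harder question is where the antibodies go once you change cell type. As a spermatocyte's descendants become sperm, they discard most of their cytoplasm, compact their nuclei and remodel their centrioles into a dense junction between head and tail. That creates binding surfaces absent from your control cells. If either antibody sticks there during an overnight incubation, you would get a red spot beside the nucleus, and at a resolution of roughly 250 nanometers it could overlap GFP convincingly. BSA reduces general stickiness without excluding this, and a knockout blot tests denatured proteins rather than the fixed structure. Twenty males in three batches would simply reproduce the same artifact.

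That compact packing could also keep antibodies out. GFP is already inside the structure, whereas your red signal needs two successive antibodies, each about 150 kilodaltons, to reach it. A retained protein could therefore look absent even though spermatocytes stain beautifully. I cannot say that either error will occur, but I am confident that spermatocyte controls cannot exclude them.

Use spermatocytes for starting dilutions, then run your protocol with two additions in mature sperm. First, include negative controls in every batch at identical imaging settings: secondary antibody alone, alongside fully stained knockout sperm, or an isotype-matched primary if the mutants make none. Second, confirm access by staining separate Poc1B-GFP sperm with mouse anti-GFP and the same secondary. Call the protein retained only when its signal at the centriole clearly exceeds the negatives, and call it undetectable only when the access control works.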